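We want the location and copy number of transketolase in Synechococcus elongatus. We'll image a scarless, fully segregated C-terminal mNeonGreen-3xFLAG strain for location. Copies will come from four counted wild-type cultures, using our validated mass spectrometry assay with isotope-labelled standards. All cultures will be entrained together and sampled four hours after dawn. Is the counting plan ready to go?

Circadian variation would be the usual concern, but your fixed sampling time takes care of it.

When a project combines a reporter with an absolute number, I check whether the reporter could have changed that number. Extending a protein can affect how much accumulates, and in S. elongatus this fusion tends to lower it by around half. A count based on fluorescence would provisionally need doubling.

For that loss to occur, however, the counted cells must carry the tag. Yours are wild type, and the fusion strain contributes only pictures.

Go ahead as written. Calculate the amount of transketolase from the standards, divide by the number of cells extracted, and report the mean and spread of the four cultures directly.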